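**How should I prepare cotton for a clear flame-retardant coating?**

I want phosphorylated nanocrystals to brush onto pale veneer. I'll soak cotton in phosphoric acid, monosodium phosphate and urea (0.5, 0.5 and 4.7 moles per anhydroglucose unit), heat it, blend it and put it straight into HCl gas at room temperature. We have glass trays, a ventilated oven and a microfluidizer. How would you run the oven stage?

**Best answer**

With no wash in your sequence, the oven has to clear away surplus reagent as well as water. Whenever one step does two jobs, the quicker can make it look finished, and leftovers from the slower travel into the next reaction.

Here the water leaves early, while urea, below its melting point, decomposes very slowly. Taking the trays out when the cotton feels dry could cost you the whole batch of coating.

Undercured, unwashed cellulose blackens almost instantly in HCl gas, however white it looks going in, and washing won't restore it. Urea or its breakdown products are probably responsible.

Record your initial dry solids, excluding water of hydration, and allow about 72 hours at 105 °C with ventilation. Weigh the trays periodically. Expect a steady decline until around 36 hours, then further loss until around 55 hours as labile products decompose. Stop when the curve is nearly flat, at roughly half the initial dry solids, since endless heating causes browning. Blend, let the powder take up about 6% moisture, and gas a small portion. If that blackens, cure the rest longer.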